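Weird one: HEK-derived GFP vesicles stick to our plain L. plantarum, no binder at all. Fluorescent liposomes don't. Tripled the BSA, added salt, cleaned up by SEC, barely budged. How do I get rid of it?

My best bet is a bacterial adhesin binding vesicle glycans, which plain liposomes lack. Many L. plantarum strains have a mannose-specific adhesin, Msa, and BSA or salt wouldn't block it.

Try these side by side against untreated cells, keeping each additive in the washes:

1. For mannose binding, preincubate the bacteria for 20 minutes with 50 to 100 mM methyl alpha-D-mannopyranoside, using galactose as the control sugar. If only the mannoside works, add it to your binding buffer. Mannoside-sensitive agglutination of baker's yeast is a quick cross-check.
2. For other adhesins recognising vesicle proteins or proteoglycans, try 0.5% casein and, separately, 100 µg/mL heparin.
3. For calcium-dependent sticking, use 2 to 5 mM EDTA.

If none helps, treat the bacteria with proteinase K, then inhibit it and wash well. Loss of binding points to a surface protein, while persistence suggests wall polysaccharides or teichoic acids. This is only diagnostic, since it would also strip a displayed binder.

Once something works, check that your binder tolerates it, then titrate the vesicles down, as specific capture often survives doses where background fades. Skip Tween, which can damage vesicles.

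If the sticking persists, screen other hosts, such as Lactococcus lactis, with the same vesicles before recloning. An msa knockout is only worth making if mannoside competes.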